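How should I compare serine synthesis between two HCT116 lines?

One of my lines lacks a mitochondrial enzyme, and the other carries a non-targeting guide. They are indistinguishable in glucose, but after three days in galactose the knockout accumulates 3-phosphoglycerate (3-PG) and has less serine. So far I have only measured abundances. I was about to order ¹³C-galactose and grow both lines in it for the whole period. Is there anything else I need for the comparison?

I would order [U-¹³C₆]glucose instead. Galactose feeds glycolysis slowly, which makes it an awkward way to label 3-PG, and glutamine gives only a weak signal there too. Glucose sounds wrong because your phenotype disappears in it, but growing in glucose is very different from meeting it for a few minutes.

Keep your three days in unlabeled galactose. Then pipette a little concentrated tracer straight into each well, leaving the old medium in place. Find the lowest dose that labels 3-PG well beforehand. Harvest separate wells after 10 and 30 minutes, at least in triplicate.

For 3-PG, phosphoserine and serine, correct for natural abundance and express M+3 as a fraction of M+0 through M+3 combined. You want plenty of label in 3-PG, at similar levels in both lines. Reduced labeling of the two products then places the block after 3-PG. If precursor labeling differs, dividing by it provides a rough correction.

This approach has had limited testing and could miss a defect that glucose reverses immediately, so interpret it alongside your unpulsed abundances.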